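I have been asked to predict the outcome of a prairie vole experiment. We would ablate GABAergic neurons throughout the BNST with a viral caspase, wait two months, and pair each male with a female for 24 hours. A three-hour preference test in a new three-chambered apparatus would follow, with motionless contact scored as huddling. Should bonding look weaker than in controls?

What catches my attention is that we take away inhibitory cells for good, then give a psychological meaning to keeping still. Networks deprived of inhibition can begin to seize, and an animal in a seizure, or recovering from one, may stay wherever it happens to be.

The BNST helps hold the posterior basolateral amygdala in check. If a vole seized beside either female, I might count the aftermath as affection. If he seized alone, I might call him unsociable. So I can't promise a direction.

I know that this kind of ablation can make male mice epileptic in one to two months, probably by releasing that inhibition, and that unfamiliar places seem to set off seizures. I don't know whether voles respond alike. I will ask for EEG synchronized with video in both groups, covering several days at home, the move and all three hours. I will compare each still period with the trace, report how many animals seize, and calculate huddling with and without the time from seizure onset to EEG recovery.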